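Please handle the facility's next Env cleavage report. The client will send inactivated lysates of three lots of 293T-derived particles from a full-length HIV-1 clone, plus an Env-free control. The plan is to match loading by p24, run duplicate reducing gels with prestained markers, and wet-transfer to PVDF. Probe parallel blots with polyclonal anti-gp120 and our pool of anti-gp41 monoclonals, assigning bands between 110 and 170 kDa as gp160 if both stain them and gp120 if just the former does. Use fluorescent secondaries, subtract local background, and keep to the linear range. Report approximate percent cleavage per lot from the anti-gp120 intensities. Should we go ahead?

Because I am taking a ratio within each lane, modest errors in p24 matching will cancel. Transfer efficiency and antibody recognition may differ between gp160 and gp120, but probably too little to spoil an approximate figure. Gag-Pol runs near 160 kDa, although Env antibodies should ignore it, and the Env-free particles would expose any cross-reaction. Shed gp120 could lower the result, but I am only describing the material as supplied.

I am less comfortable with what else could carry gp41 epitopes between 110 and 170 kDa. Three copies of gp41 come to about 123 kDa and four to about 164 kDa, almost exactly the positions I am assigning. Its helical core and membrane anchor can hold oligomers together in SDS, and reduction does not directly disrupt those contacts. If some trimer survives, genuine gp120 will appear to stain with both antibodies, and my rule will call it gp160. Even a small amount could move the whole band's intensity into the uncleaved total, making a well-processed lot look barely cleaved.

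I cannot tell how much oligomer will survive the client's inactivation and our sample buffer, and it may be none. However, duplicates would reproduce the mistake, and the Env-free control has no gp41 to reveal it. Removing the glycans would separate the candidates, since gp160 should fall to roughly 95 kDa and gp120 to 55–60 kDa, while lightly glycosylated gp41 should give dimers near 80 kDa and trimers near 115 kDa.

The rule also needs testing in the other direction. Does a band that fails to stain for gp41 really lack it? That follows only if our pool detects precursor at these amounts, which nothing in the plan establishes. Reasoning gets me only as far as that doubt. It has been observed experimentally that a pool can stain free gp41 strongly while missing probable gp160, though the evidence is thin and the cause unknown. We would then count the whole precursor band as gp120 and report nearly complete cleavage.

We should go ahead with assignments resting on PNGase F digestion, which addresses both errors. I will fully digest a denatured aliquot of each lot and probe with anti-gp120. Glycoforms of gp120 should converge near 60 kDa, while a second product around 90 to 95 kDa supports precursor whatever the pool shows. I will then report approximate cleavage as gp120 divided by gp120 plus gp160 in the untreated anti-gp120 lanes.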